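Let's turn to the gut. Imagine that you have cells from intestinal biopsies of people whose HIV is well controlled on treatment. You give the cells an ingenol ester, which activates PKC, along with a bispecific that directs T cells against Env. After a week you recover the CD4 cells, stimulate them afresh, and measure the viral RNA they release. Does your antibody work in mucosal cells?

Most of you would compare against ingenol plus an irrelevant bispecific, but ingenol itself may shrink the second response and mask your antibody's effect. So give every donor two more arms, vehicle and ingenol alone, and re-stimulate those too. Before looking at the active arm, flag anyone whose ingenol-to-vehicle RNA ratio falls below one by more than replicate noise. Keep everyone in your report, but call a flagged donor's null result inconclusive. We have only slim evidence, from blood, so let those two arms tell you what happens in gut.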